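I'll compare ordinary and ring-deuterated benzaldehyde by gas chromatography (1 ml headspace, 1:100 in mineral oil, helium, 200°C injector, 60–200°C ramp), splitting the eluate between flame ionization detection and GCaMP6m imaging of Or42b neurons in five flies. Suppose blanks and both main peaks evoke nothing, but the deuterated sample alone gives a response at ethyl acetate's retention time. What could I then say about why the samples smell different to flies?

If blaming a contaminant turned out to be wrong despite clean blanks, the place to look would be the hot injector, since blanks contain no benzaldehyde to decompose. Heat would have to create a potent Or42b ligand from the deuterated compound alone. That is very unlikely: benzaldehyde tolerates brief passage at 200°C in helium, has no plausible route to ethyl acetate there, and ring deuteration would, if anything, slow its breakdown. Your ordinary sample gets the same heating and produces no response.

The other limit is identification. A retention time can be shared, and Or42b may detect traces that barely register by flame ionization. That could change the impurity's name, but the activity still separates from benzaldehyde.

You could therefore say that the deuterated sample contains a volatile impurity, probably ethyl acetate, which activates Or42b neurons while neither benzaldehyde does at these doses. That gives flies a way to tell the samples apart without sensing deuterium, so their discrimination is not evidence of isotope detection. It doesn't establish that every other receptor treats the pure compounds identically. Confirm the identity by GC–MS, and test whether purification removes the behavioural difference and matched spiking of ordinary benzaldehyde reproduces it.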